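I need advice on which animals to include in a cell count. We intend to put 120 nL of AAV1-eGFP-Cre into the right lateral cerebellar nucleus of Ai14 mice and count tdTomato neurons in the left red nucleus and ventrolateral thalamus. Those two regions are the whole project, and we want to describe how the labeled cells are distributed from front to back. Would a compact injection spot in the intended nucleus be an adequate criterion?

Check each injection against atlas boundaries in serial sections, and accept the animals whose spot is contained. For your two regions, that is sufficient.

It would fall short if you were claiming an unexpected output to somewhere like the amygdala or reuniens. This virus tends to infect a few parabrachial neurons in Ai14 mice even when the cerebellar spot looks clean, and very little Cre activates the reporter. Labeling in parabrachial targets can therefore have a source outside the cerebellum. You are counting only in the red nucleus and ventrolateral thalamus, whose strong cerebellar input is already established by conventional tracing.

Make the inclusion decisions before you look at the counts. Then outline both contralateral targets, sample sections at a fixed interval, and count tdTomato cell bodies, using a nuclear counterstain to distinguish them from bright axon swellings. Plot each section's fraction of the regional total against its front-to-back position, treating each mouse as one replicate.

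Keep your proposed criterion and report both distributions as labeling in established cerebellar targets.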